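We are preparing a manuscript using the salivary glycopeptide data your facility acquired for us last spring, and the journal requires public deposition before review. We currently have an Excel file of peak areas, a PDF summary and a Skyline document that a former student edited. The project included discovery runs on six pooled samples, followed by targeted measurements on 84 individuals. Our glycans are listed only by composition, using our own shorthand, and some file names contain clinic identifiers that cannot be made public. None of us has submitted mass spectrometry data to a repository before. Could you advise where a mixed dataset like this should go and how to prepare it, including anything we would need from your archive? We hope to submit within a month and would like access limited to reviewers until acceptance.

I'd put everything in Panorama Public, which is built around Skyline, accepts the accompanying discovery files, and provides a ProteomeXchange accession with private reviewer access. If the journal prefers, deposit the discovery runs in PRIDE and cross-reference the two.

From our archive, request the raw files for the six pools and 84 individuals, plus blanks and QCs, acquisition methods, transition list and run order. You also need any search results, with the protein and glycan databases, settings and software versions. The Excel file and PDF are only supporting material.

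Check now that your consent and ethics approval permit public deposition, as this could take longest. Assign neutral sample codes and keep the key private. Identifiers can survive inside raw files and Skyline paths, replicate names and audit logs, so ask us to check the metadata too. Cleaned mzML copies may be necessary.

Work on a copy of the student's document, and confirm that it reproduces the manuscript's peak areas before and after recoding, because reimporting can lose manual integration. Translate your shorthand into standard Hex, HexNAc, dHex and NeuAc counts, stating that assignments are compositions only. Add a table linking files, samples and groups.

Aim to upload by week three, then test the reviewer login and give it to the editor. Cite the accession in the manuscript and release the data on acceptance.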